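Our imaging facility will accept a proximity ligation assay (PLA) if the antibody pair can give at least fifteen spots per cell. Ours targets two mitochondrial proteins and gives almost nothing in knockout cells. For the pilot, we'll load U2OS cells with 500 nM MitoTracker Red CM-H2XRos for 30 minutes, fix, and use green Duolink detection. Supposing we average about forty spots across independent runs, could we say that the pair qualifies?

You might expect me to ask whether those spots are background, but your knockout cells deal with that. I did pause at counting in cells that already carry another label, since an added stain can shift a measurement. Loading this MitoTracker before fixation can reduce the number of PLA spots detected, for reasons that remain unexplained, and it may well do so in your pilot.

To mislead you, though, that loss would have to carry the result across your decision line. You're asking only whether the pair reaches a minimum. Losing spots could make a good pair fail, but it couldn't lift a poor pair to forty.

So yes, it would qualify. Run the pilot as planned, and submit the count together with your staining conditions.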